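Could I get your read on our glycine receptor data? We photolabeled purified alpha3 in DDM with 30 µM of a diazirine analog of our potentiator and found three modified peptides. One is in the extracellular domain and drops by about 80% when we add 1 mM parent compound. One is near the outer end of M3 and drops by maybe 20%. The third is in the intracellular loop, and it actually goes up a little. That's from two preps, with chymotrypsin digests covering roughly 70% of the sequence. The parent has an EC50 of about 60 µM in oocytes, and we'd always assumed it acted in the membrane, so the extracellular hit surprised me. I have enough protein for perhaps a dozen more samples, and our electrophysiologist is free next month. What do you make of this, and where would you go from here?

Your best candidate for a specific site is the extracellular one, though I wouldn't yet call it the site of potentiation. An 80% drop looks like saturable binding, and there is precedent, since AM-3607 potentiates alpha3 from an extracellular subunit interface. The loop peptide is the weakest candidate, probably picking up a little displaced probe.

Keep M3 in play. A 20% drop from two preps could be noise, but a real site can resist protection if the probe binds more tightly than the parent or both fit in the pocket. DDM micelles also soak up lipophilic competitor and can distort membrane sites. Check whether your missing 30% includes the transmembrane helices, because you could be blind to a site there.

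I'd spend four samples titrating the probe at 3, 10, 30 and 100 µM. Labeling that appears early and plateaus favors a real site, while linear growth suggests weak or nonspecific binding. Then, at the lowest probe concentration you can quantify, run four conditions in duplicate: probe alone, probe with 100 µM parent, probe with 1 mM parent, and probe with an inactive analog of similar lipophilicity at 1 mM. Graded protection by the parent alone would argue strongly for specificity, while no protection leaves a site unresolved. Confirm first that both competitors stay dissolved, match the DMSO, and keep glycine constant, ideally saturating, since potentiators tend to favor agonist-bound states. If you lack an inactive analog, use those two samples for labeling in nanodiscs or with added lipid. Split each sample between chymotrypsin and a second digest, such as trypsin or pepsin, and divide each adduct's peak area by the labeled plus unlabeled total.

Before using any protein, go back to your spectra to localize the extracellular and M3 adducts and map them onto an alpha3 structure. Alkyl diazirines favor acidic residues, and the labeled residue may lie a helical turn or two from the pocket, so dock both probe and parent.

Order mutants now so they are ready next month: four or five around the extracellular pocket and two near outer M3, including alanine 288. Have your electrophysiologist confirm that the probe potentiates, then measure each mutant's glycine curve and test the parent at that mutant's glycine EC10. Losing potentiation with near-normal gating, followed by loss of labeling in a later prep, would make the case. If only the M3 mutants matter, the extracellular site may be real but silent.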